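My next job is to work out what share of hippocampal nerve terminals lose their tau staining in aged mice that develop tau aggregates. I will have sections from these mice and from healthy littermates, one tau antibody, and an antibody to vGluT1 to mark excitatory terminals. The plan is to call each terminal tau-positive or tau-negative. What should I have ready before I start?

A positive count depends on the antibody and its cutoff. In mouse basolateral amygdala a month after striatal α-synuclein fibril injection, one α-synuclein antibody labels about a quarter of vGluT1 terminals and another about three quarters, despite similar dimming. Whether tau behaves likewise is unsettled, but if so, I could mistake dim terminals for empty ones.

I'll stain adjacent sections with two antibodies to well-separated tau sites, select terminals by vGluT1, and divide intensities by each antibody's littermate mean. Then I'll apply several shared cutoffs above background, and keep both antibodies unless they agree throughout.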